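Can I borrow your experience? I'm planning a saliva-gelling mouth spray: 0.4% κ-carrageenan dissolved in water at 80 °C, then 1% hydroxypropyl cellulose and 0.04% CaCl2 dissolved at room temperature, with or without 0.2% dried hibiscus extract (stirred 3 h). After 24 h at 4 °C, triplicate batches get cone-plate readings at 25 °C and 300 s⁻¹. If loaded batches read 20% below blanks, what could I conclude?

At 300 s⁻¹ you're measuring how the liquid flows once shear has disrupted much of its weak structure. Carrageenan with calcium can set a little in the cold, so could the reading depend on where you sample? The carrageenan is dilute and dissolved hot, calcium is only roughly 3 to 4 mM, and the mixture is stirred for hours. Any remaining patchiness should appear as scatter among your batches in both groups. To fake this result, you'd have to keep drawing thin portions from loaded batches and thick ones from blanks, which is unlikely with the same handling.

A real drop also makes chemical sense. Hibiscus brings acids, salts and polyphenols that can alter how the chains expand and associate, though this measurement won't say which is responsible.

So, with batch scatter well below the gap, you can conclude that the extract lowers apparent viscosity by about 20% at 25 °C and 300 s⁻¹. That should, if anything, ease spraying, while gelling in saliva is a separate measurement.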